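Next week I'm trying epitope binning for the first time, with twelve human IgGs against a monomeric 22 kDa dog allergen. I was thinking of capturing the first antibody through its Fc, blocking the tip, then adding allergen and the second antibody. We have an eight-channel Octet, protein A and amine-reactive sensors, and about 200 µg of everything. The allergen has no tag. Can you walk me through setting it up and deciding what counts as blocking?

Your sandwich format suits a monomeric allergen, but I'd use the amine-reactive sensors, because any unblocked protein A will bind the second antibody. The antibodies must be free of Tris and carrier protein.

- Activate with EDC/sulfo-NHS for five minutes, couple each antibody at 10 to 20 µg/mL in acetate pH 5 for ten, and quench with ethanolamine for five.
- Baseline in PBS with BSA and Tween, bind 100 nM allergen for five minutes, then dip into 10 µg/mL second antibody for three to five.
- Regenerate with brief pulses of 10 mM glycine pH 2, checking that allergen binding recovers.
- Cycle through all twelve second antibodies, using batches of eight and four sensors. Reuse wells to conserve material, and include buffer-only second steps and no-allergen controls.

Subtract each sensor's self-pair response, normalize to allergen captured, and scale to each second antibody's best signal. As starting cutoffs, call under 20% blocked and over 50% unblocked, and repeat anything between. Antibodies with matching patterns share a bin.

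Compare both orientations, since one-way blocking often means the first antibody lost its allergen. For antibodies that dislike coupling or acid, use protein A, blocked with 100 to 200 µg/mL irrelevant human IgG.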